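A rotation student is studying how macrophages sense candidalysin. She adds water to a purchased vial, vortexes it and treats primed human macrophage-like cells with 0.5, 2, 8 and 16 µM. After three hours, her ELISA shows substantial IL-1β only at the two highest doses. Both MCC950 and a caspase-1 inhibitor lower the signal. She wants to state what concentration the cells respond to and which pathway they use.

Start with what reaches the cells. Nominal concentration equals dissolved peptide plus undissolved peptide, and in water much of this hydrophobic material can remain as 2–10 µm particles.

Two consequences follow. The dissolved dose is smaller than the label says, so potency can look roughly tenfold too low. Macrophages also engulf particles, which can activate NLRP3. Her inhibitors could therefore be blocking a response to the solid.

Separating these contributions requires removing the particle term. Heating or adding a little DMSO afterwards does not achieve that, so she must dissolve fresh powder in neat DMSO. Since volume equals amount divided by concentration, a 1 mM stock needs 1,000,000 × net mg ÷ molecular weight in µL, or 302 µL per mg.

She should test around 1 µM and below at 1% DMSO, with matched vehicle, and confirm at 200× that microparticles are absent. Then she can repeat the 2 µM MCC950 treatment on both preparations. Inhibition confined to the water preparation suggests an artefact. Published findings are mixed, making her own comparison necessary.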